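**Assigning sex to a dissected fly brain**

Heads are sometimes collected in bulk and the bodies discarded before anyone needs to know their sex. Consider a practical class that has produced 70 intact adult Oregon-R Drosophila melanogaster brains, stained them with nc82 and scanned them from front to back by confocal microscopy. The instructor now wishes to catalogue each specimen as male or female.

Begin in the protocerebrum, since the familiar antennal lobe glomeruli separate the sexes less cleanly. In unregistered slices, males show a broader ring around the mushroom body peduncle, a thicker arch above the central complex, and a larger lateral junction where these meet. Confirm with the enlarged pars intercerebralis region at the dorsal midline.

Learn these features from specimens of known sex at matching depths. Read together in well-stained brains, they allow virtually error-free sorting. Because the evidence comes from one laboratory, first verify your accuracy blind on new specimens of known sex.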